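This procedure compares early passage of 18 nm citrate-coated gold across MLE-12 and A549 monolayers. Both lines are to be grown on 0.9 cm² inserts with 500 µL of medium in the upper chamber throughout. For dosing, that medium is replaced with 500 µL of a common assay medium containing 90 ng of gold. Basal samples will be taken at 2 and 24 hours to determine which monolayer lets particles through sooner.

At an air-liquid interface, these lines retain different depths of surface liquid, so equal doses start at unequal concentrations and distances from the cells. Here both remain submerged in the same volume over the same area. Depth and starting concentration already match, and the standard comparison applies.

1. Verify barrier integrity before dosing, because leaks let gold bypass the cells.

2. Prepare one suspension for both lines, so that they receive particles at the same concentration and in the same state of dispersion.

3. Replace the upper medium with 500 µL of suspension, and keep basal volumes equal. This gives every insert 100 ng/cm² under the same conditions.

4. Include cell-free inserts with each line's coating, if any, because the support can retain gold.

5. At each time, collect upper medium, cells and basal medium from separate replicate inserts. Measuring all three reveals losses and shows where the gold remains.

6. Express basal gold as a percentage of the applied dose. Compare the lines directly, and report a reproducible gap as a difference between the submerged monolayers.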